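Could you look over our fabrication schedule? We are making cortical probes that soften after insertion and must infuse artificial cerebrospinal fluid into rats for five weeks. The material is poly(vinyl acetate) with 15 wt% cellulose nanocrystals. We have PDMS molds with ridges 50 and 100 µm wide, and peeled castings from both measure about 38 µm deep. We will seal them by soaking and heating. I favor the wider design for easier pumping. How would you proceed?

The usual route is to cast, peel and bond, but it sacrifices half to three quarters of that excellent depth during sealing. I would proceed as follows.

Choose the 50 µm mold. Once implanted, the softened roof of a 100 µm channel can stick to its floor, even in pressed film. Evidence for the narrower width is still sparse, so monitor delivery throughout a pilot.

Dry your castings for one week under vacuum at 60 °C. Then, most importantly, press each on its mold between PTFE sheets at 90 °C for one hour. Press covers on their flat slabs. You will have to establish the pressure, taking the lowest that preserves test channels through bonding. Cool before demolding.

Soak the layers overnight in 20 °C deionized water, align them, and bond for 15 minutes at 50 °C. Cut spare probes across and base your pumping estimates on those heights. Before surgery, submerge every probe and inject air, rejecting any that is blocked or bubbles anywhere except the outlets.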